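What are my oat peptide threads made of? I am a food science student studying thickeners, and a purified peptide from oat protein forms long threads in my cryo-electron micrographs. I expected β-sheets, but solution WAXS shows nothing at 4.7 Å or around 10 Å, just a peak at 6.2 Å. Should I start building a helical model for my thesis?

Not yet, because β-sheet fibrils can lack both of those peaks. Their packing can leave the strand spacing without a reflection, and sheets may stack well below 8–12 Å, which could explain your 6.2 Å. Let infrared decide. Remove any trifluoroacetate, use D₂O, and copy your X-ray sample's concentration, acidity, counterion and age. Since you already see fibrils, a strong, narrow band close to 1620 cm⁻¹ would justify reporting β-sheets with different packing, though the stacking assignment would remain provisional. Turn to other conformations if that band is absent.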